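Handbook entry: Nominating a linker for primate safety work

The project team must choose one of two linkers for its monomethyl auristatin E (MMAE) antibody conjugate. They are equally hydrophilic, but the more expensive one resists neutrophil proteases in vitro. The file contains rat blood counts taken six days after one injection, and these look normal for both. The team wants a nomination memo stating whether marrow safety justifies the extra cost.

The usual approach is to nominate from these counts, but early suppression appears mainly to reflect hydrophobicity. Injury from cleavage seems to accumulate, so one injection can hide the advantage being paid for.

1. Put both linkers on one nontargeting antibody at about four drugs each. Confirm similar exposure and nonspecific plasma binding, so that neither explains a difference.
2. Give rats vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22, using five or six per group. Repetition matters most because it lets injury build.
3. Count neutrophils and reticulocytes before dosing on days 8 and 22, and on day 29. Make the late comparison primary, because an early tie is expected.
4. Grade myeloid and erythroid cellularity in sternum and femur on day 29 to confirm marrow loss.
5. Write the memo afterward. Late sparing by the resistant linker supports its cost, whereas severe depletion with both requires a lower dose.

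Evidence for this schedule is thin, so include both early and late counts to show reviewers whether the groups actually diverged.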